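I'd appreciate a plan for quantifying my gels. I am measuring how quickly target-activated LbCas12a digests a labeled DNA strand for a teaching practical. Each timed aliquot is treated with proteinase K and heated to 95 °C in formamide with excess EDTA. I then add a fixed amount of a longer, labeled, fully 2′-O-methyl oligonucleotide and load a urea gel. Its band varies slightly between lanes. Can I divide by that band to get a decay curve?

That normalization is sound. A 2′-O-methyl standard is at risk when it meets active Cas12a, which can cut both that chemistry and phosphorothioate despite modification throughout. A standard inside the running reaction would need locked nucleic acid at every position, as partial substitution merely slows or steers cleavage. Experience varies among labs, so you would check its survival in that arrangement.

Yours goes in after the enzyme has been digested and denatured. Nothing remains to cut it, and small differences between lanes are what ordinary loading variation produces.

1. Measure both bands on an unsaturated image and subtract local background.
2. For each lane, calculate R as the full-length substrate intensity divided by the standard intensity.
3. Divide each R by its time-zero value to obtain the fraction remaining.
4. Plot that fraction against time. If it follows a single exponential, fit exp(−kt) and report the half-life as ln(2)/k.
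5. Repeat with independent reactions to estimate the uncertainty.

Keep your present standard for the practical.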